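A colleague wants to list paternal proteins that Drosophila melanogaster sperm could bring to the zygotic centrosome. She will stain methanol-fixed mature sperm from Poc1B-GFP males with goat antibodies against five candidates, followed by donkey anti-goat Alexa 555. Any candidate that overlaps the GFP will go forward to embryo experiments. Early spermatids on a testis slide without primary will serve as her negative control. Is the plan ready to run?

As designed, the experiment could advance all five candidates even if sperm carry none of them. Most donkey and goat IgG conjugates stain the base of the mature sperm nucleus unaided. Neither of her safeguards catches this. The false signal partly overlaps Poc1B-GFP, and donkey anti-goat IgG that produces it leaves early spermatid centrioles unlabeled.

The essential revision is to use an anti-goat secondary that is itself chicken IgY or alpaca VHH, which avoids this background. She should also move her no-primary control to mature sperm, processed and imaged exactly like the candidate slides.

She can keep the goat primaries, but each needs its own validation, for example against matched nonimmune goat IgG. Whether unlabeled primaries stick at this site too is unsettled, and omitting the primary tells her nothing about its specificity.

I recommend approving the plan with those changes. A candidate should go on to embryos when the new secondary reveals a spot that is missing from both mature sperm controls.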